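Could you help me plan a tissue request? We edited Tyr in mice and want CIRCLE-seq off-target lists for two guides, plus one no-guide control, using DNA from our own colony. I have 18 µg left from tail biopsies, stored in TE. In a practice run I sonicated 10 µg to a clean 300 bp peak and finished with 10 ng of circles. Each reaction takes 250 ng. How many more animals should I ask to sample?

Scaling up your practice run would give a requirement of 750 µg and could have you sampling many mice needlessly. That calculation treats 0.1% recovery as fixed, but recovery can depend heavily on how the DNA is fragmented. Try enzymatic fragmentation before requesting tissue. It can return several percent of the input as circles, which could bring all three reactions within your supply.

Your clean peak shows only that the fragments are the right length. Sonication may leave ends that ligate poorly, and a fragment needs adapters on both ends to survive. That explanation is untested and the yield evidence is thin, so begin with a pilot.

1. Exchange the DNA into EDTA-free buffer, because the EDTA in TE inhibits fragmentation enzymes.
2. Run a short digestion time course on spare DNA extracted the same way, using a kit such as KAPA HyperPlus. Choose the time that gives a 300 bp average, and fragment 3.5–4 µg.
3. End-repair, A-tail and ligate the uracil-containing stem-loop adapter. Remove incompletely ligated molecules with lambda exonuclease and exonuclease I.
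4. Treat with USER enzyme and polynucleotide kinase, circularize at 5 ng/µL, and clear linear DNA with Plasmid-Safe DNase.
5. Divide circle mass by input mass to get recovery. Your total input is 750 ng divided by that fraction, so 5% would call for 15 µg, including the pilot. Request tissue only if the answer exceeds your stock.
6. Prepare the remaining circles. Cleave 250 ng in 100 µL with 90 nM each of Cas9 and guide, omitting guide from the control, then prepare and sequence the libraries.

Check that each Tyr target ranks at or near the top and that the site consensus matches its guide and PAM. Inspect odd reads, since enzymatic fragmentation occasionally joins nearby sequences from opposite strands. Finally, confirm candidates by amplicon sequencing against wild-type mice, allowing for background near 0.1%.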